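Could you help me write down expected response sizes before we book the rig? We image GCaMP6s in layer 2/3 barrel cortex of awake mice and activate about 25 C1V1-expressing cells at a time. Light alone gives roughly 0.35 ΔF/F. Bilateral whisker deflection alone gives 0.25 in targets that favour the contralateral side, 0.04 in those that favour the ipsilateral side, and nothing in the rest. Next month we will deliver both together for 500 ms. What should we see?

Expect about 0.60 ΔF/F in your contralateral group, the full sum of its light response, P, and whisker response, S. Touch recruits strong inhibition, but cells that it drives well show little net shortfall, so do not mark them down.

For the others, use P + S − D, starting with D = 0.1. That gives 0.29 for the ipsilateral group and 0.25 for the silent group, which is less than light alone. Plain addition would overshoot both groups, while a blanket deduction would undershoot your best cells.

These starting values rest on limited evidence, so plan a pilot.

1. Confirm side preference and responsiveness on separate trials, using ROC comparisons of side against side and touch against blank.
2. Interleave light, whisker, paired and blank trials.
3. Calculate D = P + S − C for each class and session, where C is the paired response.
4. Check that D approaches zero in the most responsive cells.

Keep the classes separate when averaging, because even an ensemble picked for tuning may be mostly untuned.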